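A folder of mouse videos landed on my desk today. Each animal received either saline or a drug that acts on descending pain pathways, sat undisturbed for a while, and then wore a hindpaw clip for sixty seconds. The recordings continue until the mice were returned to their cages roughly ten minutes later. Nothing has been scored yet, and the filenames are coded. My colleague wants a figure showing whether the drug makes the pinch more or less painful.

The natural first move is to count licking bouts while the clip is on and call a decrease relief. I cannot tell the direction that way. Licking falls when pain is suppressed, but it can also fall when a mouse is busy shaking its paw. What separates those cases is the time spent shaking and whether licking carries on after release.

Before opening the files, I will commit to three primary measures: clip-period shaking time, clip-period licking, and post-clip licking. I will divide each video into the post-dose baseline, the sixty-second pinch, and a fixed recovery window. Five minutes is my starting choice, and I will ask for pilot controls to verify that they settle sooner.

In every segment I will timestamp both ends of each shaking or licking episode, then total seconds and bouts. Single licks are too quick to count. Jumps and escape attempts get their own columns.

The figure will have a panel for each primary measure. If my colleague wants a summary, I will add (shaking seconds + licking seconds) / observed seconds for the pinch, without double-counting overlap. That fraction is unvalidated and can stay flat while the behaviors trade places, so the separate panels stay.

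If drugged mice shake longer and are still licking after saline mice have stopped, I will report a heightened response, however little they licked under the clip. To report relief, I need less responding, no substitute pain behavior, and intact movement. The baseline will tell me whether the drug itself provokes shaking or licking, and an open-field test will help with sedation and general hypervigilance.

Support for displacement is still thin, so I will look for it in bout timelines and a per-mouse scatterplot of shaking against licking. Finally, I will suggest checking the direction with another sustained stimulus, such as mustard oil. Heat latencies and formalin licking can stay unchanged despite a real effect.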